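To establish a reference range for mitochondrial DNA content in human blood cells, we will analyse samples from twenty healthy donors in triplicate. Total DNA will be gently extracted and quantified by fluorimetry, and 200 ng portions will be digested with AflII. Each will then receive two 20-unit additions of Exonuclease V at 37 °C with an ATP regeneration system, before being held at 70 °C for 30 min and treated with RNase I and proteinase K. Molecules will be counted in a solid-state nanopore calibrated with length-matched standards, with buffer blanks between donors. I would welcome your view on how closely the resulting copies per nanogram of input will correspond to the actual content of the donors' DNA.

The selectivity of this assay rests on DNA shape. Exonuclease V, supplied with ATP, degrades linear DNA from its ends. Chromosomal fragments are therefore removed, while circular mitochondrial DNA survives because it has no ends. Gentle extraction should preserve much of it as circles, so breakage at that stage would ordinarily cause only a partial undercount.

The order of digestion matters far more. Human mitochondrial DNA contains AflII recognition sites, so treating with AflII first converts the circles into linear DNA. The short overhangs offer no useful protection, and the mitochondrial fragments become substrates just like the nuclear ones. Two 20-unit additions with ATP regeneration, intended to clear nearly all of a 200 ng sample, should clear its small mitochondrial fraction too. The 70 °C step comes after this loss has occurred.

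The planned checks would not reveal the cause. Length-matched standards establish how the pore counts DNA that reaches it, buffer blanks test carryover, and triplicates would all suffer the same destruction.

The measured copies per nanogram will consequently fall far below the true content, probably close to background. Any remaining counts would reflect molecules that escaped digestion, or debris, and could not support a reference range. Exonuclease V should be applied first and heat-inactivated, with AflII added only afterwards to linearise the surviving circles for counting. A known amount of a distinguishable circular DNA bearing an AflII site, carried through the whole corrected procedure, would then measure recovery.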